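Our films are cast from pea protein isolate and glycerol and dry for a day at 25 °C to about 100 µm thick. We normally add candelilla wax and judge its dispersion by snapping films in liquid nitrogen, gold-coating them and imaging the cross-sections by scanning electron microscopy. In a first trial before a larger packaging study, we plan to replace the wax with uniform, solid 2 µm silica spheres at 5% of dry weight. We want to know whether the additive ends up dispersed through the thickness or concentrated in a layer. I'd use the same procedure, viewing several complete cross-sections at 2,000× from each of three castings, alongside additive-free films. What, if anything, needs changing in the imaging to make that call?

Let's start with whether you'd see enough spheres to recognise a layer. Silica is denser than the matrix, so 5% by weight is roughly 3% by volume. At 2,000× a field is perhaps 60 µm wide, depending on the instrument, and a strip that wide through a 100 µm film should meet around ninety spheres, each easily resolved. That's about thirty in each third of the thickness if they're evenly spread, so across several sections a real layer would stand well clear of counting noise.

They could certainly settle, whereas wax would tend to rise. In water they'd sink about 2 µm per second, and even a much thicker casting solution might let them reach the bottom before it sets. But that would be a real result, and complete cross-sections would show it as a crowded band along one face.

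So could a layered film look evenly filled? Pea isolate can leave rounded protein particles, and bubbles leave round holes, either of which might make a silica-free region seem populated. But your spheres are smooth and all one size, and the additive-free films will show how much of that background there is at each depth. I can't see elemental mapping adding much to the call.

Then there's the fracture. Solid silica is unlikely to split as wax can, so the crack should run around the spheres, leaving some exposed and taking others away on the opposite half. Those leave matching sockets at the same depth, though, so even a band that lost many spheres would show as a band of pits. The crack might also favour particles and inflate the count somewhat, but it has to cross the whole thickness, so it can't bypass a layer. Nor should preparation move spheres within the film, since they're locked in a solid matrix and won't melt or smear under coating or the beam. The gold is only nanometres thick, far too thin to hide them.

That leaves a local clump or an odd casting passing for the general pattern, and several sections from each of three castings should expose that. Dispersed and layered films ought to look clearly different with the procedure you already use, so go ahead with the imaging unchanged.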